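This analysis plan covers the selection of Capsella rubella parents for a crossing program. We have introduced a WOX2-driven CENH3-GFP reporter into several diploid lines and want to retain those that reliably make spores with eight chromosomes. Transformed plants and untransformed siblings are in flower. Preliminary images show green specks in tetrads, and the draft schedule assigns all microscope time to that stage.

Scoring will provisionally move to late uninucleate microspores. In Arabidopsis, an autofluorescent dot imitates a centromere until the mid-uninucleate stage, and WOX2-driven signal appears only afterwards, so our specks may be unrelated to chromosomes. Reports are mixed even there, and Capsella requires its own calibration. We will image transformed and untransformed buds of increasing age under matching settings. If enlarged, vacuolate spores show reporter dots in one decondensed nucleus while controls show none, we will count that stage through complete z-stacks, excluding cells with mitotic doublets.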